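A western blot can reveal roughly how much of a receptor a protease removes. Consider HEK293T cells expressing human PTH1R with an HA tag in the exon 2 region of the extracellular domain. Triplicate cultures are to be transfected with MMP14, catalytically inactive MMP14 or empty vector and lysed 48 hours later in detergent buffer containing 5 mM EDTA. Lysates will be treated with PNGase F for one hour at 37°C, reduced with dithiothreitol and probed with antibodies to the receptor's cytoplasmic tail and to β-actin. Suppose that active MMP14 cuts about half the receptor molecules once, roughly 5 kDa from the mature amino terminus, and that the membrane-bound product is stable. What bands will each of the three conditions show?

Let's imagine we got a convincing blot, with even actin and clean controls, and still misjudged the cleavage. Which step could have fooled us?

We would look first at the hour at 37°C. If MMP14 kept cutting in the lysate, the extra product would appear only with active enzyme, just as genuine cellular cleavage does. It would need to retain substantial activity, however, and 5 mM EDTA strips the metal ions it depends on. Provided the EDTA stays present during deglycosylation, that is unlikely.

Could the HA tag have created or exposed the site? Every condition carries it, so our controls wouldn't tell us. But exon 2 encodes a flexible, already accessible loop that tolerates tags well. An untagged receptor would settle whether the natural protein behaves identically, but we are given that this construct is cut, so the predicted bands don't change.

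We might also worry that the small fragment stays attached through the extracellular domain's disulfides, hiding the cut. Dithiothreitol releases it, and PNGase F collapses the glycan smear that could obscure a 5 kDa shift.

So we expect empty vector and inactive MMP14 each to give one main receptor band at roughly 60–65 kDa, perhaps with a faint lower band from endogenous proteases. Active MMP14 should give a doublet of similar intensities: full-length receptor at about half its control level, and a product about 5 kDa smaller, resolvable on a well-run 8% gel. The tail antibody sees both, but not the released fragment. Actin stays constant at about 42 kDa.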